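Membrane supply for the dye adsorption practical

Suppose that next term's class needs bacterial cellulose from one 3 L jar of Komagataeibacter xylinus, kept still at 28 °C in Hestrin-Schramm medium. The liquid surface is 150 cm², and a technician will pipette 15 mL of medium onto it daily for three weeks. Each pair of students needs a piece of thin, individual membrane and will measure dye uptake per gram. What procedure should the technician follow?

Top-feeding submerges floating pellicles and produces unbonded sheets, so anyone wanting one thick slab needs 1 mm steel mesh fixed at the original surface. This class wants individual membranes, which makes ordinary feeding right.

1. Inoculate without mesh, because supporting the first pellicle would give one cohesive piece.
2. Wait for a pellicle, then add 15 mL daily. This 1 mm layer submerges it, letting another form above.
3. After three weeks, lift out the stack and separate it by hand, since the sheets aren't bonded.
4. Wash away cells and medium, then cut pieces for the class.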